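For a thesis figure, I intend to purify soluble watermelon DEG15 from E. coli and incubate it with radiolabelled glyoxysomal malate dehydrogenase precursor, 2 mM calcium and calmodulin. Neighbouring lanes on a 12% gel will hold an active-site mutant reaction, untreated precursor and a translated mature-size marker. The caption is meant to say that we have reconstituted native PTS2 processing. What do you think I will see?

People usually fret about identifying so small a size shift, but the precursor and mature markers give you both reference positions. Ask instead whether the picture would look any different if your claim were false. Where a bond is unusually open to attack, selective and indiscriminate enzymes leave the same product, and the expected result appears under either explanation.

You have picked a precursor with that kind of junction, which even an unrelated protease cuts in the right place. I expect a mature band with wild-type enzyme and none with the mutant, and I'd expect the band without calcium too. The mutant lane will show that DEG15 made the cut, but DEG15 can make it as a general protease that also digests casein. Your figure could look flawless while its caption was wrong.

Native processing can't be claimed from malate dehydrogenase cleavage in vitro. It requires discrete mature products from both thiolase and glyoxysomal citrate synthase precursors, absent from the negative controls. Clear those translations at 50,000 × g for 20 minutes, add 10 µL of freshly purified enzyme to 10 µL of each, and sample at three hours and overnight at 30°C. There is a good chance that neither will be processed, despite your calcium and calmodulin, although the evidence comes from just one expression system. If only malate dehydrogenase shifts, write that the preparation is proteolytically active but shows no detectable specific PTS2 processing.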